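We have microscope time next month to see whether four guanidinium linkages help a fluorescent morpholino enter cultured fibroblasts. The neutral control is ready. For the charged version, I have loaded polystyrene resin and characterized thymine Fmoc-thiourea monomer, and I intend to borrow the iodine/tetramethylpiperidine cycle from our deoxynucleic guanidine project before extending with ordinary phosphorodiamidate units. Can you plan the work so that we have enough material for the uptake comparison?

Your supply depends most on changing the base in that cycle. It was designed for primary amines, whereas your chain ends in a secondary one. Tetramethylpiperidine is also secondary, and its methyl groups do not stop it from capturing the carbodiimide made by iodine. You would lose monomer to its adducts at all four couplings, even with less of it present.

Order N-ethylmorpholine now. Having no NH, it cannot end up as a stable guanidine, and it is mild enough that a large excess increases yield without stripping Fmoc.

Begin with small couplings at roughly 5, 10 and 20 equivalents relative to thiourea, since the optimum is unsettled. Swell the resin in dry dichloromethane, introduce about 1.2 equivalents of iodine, follow with base, and finish with monomer. Analyze cleaved samples by LC-MS and take the lowest loading that gives the plateau yield.

Next, make all four linkages by hand, because sulfur precipitates and can plug instrument lines. Transfer the resin for automated extension, then label, purify and verify the mass. Dose the cells with matched concentrations of both oligomers.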